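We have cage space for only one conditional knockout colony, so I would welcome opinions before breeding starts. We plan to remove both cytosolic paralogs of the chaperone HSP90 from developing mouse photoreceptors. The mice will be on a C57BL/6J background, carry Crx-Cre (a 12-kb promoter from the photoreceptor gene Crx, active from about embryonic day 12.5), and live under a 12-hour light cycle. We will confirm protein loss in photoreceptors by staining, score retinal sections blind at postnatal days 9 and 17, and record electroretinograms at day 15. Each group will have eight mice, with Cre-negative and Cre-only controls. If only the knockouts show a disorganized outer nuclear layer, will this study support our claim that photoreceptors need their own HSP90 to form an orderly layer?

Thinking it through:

The demanding part of your claim is the phrase "their own," because it requires the defect to come from HSP90 loss inside the photoreceptors themselves.

Several other explanations are already covered. Cre toxicity or damage from the transgene insertion would appear in the Cre-only mice. C57BL/6J lacks the rd8 mutation that disturbs retinal layering in 6N, and eight mice scored blind should reveal a gross defect. Losing both paralogs may well kill cells, so disorder could follow from death. That would limit what you say about mechanism, but a defect at day 9, while the layer is still maturing, would fit a developmental requirement.

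That leaves where Cre acts. A Crx promoter gives good coverage of photoreceptors, but Crx is also expressed in bipolar cells, and a transgene active from embryonic day 12.5 is working while retinal progenitors are still dividing. Deletion is permanent, so even brief expression in a progenitor passes to all its descendants, potentially including Müller glia. Bipolar loss alone would probably spare the outer layer. However, progenitors and later Müller glia form the junctions that hold its outer boundary together, and they also depend on HSP90. Damaging them could produce rosettes and displaced nuclei even among healthy photoreceptors.

Your measurements would not distinguish these routes. Both control groups retain HSP90 everywhere, staining photoreceptors says nothing about whether their neighbors were spared, and either route could depress the electroretinogram. I cannot be sure how widely your line recombines, but I consider the risk substantial.

As designed, the study would show that HSP90 is needed in the Crx-Cre lineage, which falls short of your claim. Before committing the cages, cross the driver once to a Cre reporter and examine embryonic and day 9 eyes for labeling in progenitors, Müller glia, inner neurons and pigment epithelium. Build the colony on this driver only if the cells supporting the layer are essentially spared.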